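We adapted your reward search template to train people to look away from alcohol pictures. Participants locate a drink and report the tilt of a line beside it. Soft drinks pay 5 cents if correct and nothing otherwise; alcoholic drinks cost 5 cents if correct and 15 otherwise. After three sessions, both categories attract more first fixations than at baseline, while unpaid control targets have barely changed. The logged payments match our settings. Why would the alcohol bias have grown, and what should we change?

Most likely, your payments reward finding alcohol. A correct response to a soft drink is worth 5 cents more than an error, but a correct response to alcohol is worth 10 cents more, because it cuts the loss from 15 to 5. People also have to locate the drink to read the line, so their best strategy is to find alcohol quickly. The flat unpaid controls suggest that the stakes, more than practice alone, drove the increase in both categories.

I'd pause this version and change the task so that looking at alcohol never helps. Show one alcoholic and one soft drink among fillers on every training trial, randomize their positions, and always put the line beside the soft drink. Pay 5 cents for a correct response within a deadline, set near each person's 75th percentile in practice, and nothing otherwise.

If that is too weak, pay only when the first saccade goes to the soft drink. Keep the stakes the same on every trial, because a picture that signals extra money can draw the eyes even when looking at it cancels the payment.

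If alcohol must stay a target, have correct alcohol responses lose 5 cents 80% of the time and win 5 otherwise, reverse that for soft drinks, and score all errors and timeouts as zero. Equate correct responses across categories, and check that people aren't spotting alcohol and withholding their answer. This removes the reward for finding alcohol, but may not teach avoidance.

You can check the explanation in your existing data. If people learned to limit their losses, responses to alcohol targets should have become faster or more accurate across sessions, relative to controls. Then pilot the revision with an unpaid test before and after, using new pictures matched for color and brightness. Score first fixations on alcohol against neutral objects as well as against soft drinks, so that growing attraction to soft drinks doesn't pass for alcohol avoidance.

If your participants are heavy drinkers or in treatment, tell the clinical lead and ethics board about the increase, and arrange a follow-up check of bias and craving. A gaze change doesn't necessarily mean more drinking, but it is an unintended effect.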